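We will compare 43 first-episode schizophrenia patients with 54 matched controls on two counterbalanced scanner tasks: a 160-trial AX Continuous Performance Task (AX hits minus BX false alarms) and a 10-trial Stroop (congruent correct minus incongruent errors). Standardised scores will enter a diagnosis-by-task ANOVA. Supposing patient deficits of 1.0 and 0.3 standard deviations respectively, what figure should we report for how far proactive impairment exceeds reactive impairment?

We should report no figure for excess proactive impairment, because the 0.7 standard deviation gap mixes cognitive differences with measurement quality. Ten Stroop trials will give a coarse, unreliable score, probably near ceiling, whereas 160 AX trials should separate individuals much better. Standardising does not correct this. With illustrative reliabilities of 0.9 and 0.3, an identical true deficit would appear as roughly 1.0 and 0.6, and a ceiling could shrink the latter further. Even a significant interaction could therefore reflect general impairment. We will report the two deficits separately and, to test specificity, lengthen the Stroop and match the tasks for reliability and difficulty in controls before scanning.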